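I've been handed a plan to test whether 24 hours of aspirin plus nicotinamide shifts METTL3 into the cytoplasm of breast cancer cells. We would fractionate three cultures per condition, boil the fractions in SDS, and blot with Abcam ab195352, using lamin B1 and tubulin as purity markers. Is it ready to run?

One antibody has to report on a protein in two different surroundings. If either conceals its binding site, that pool will be undercounted. In fixed brain, for instance, GFP can stain well in neurons yet poorly in astrocytes that also express it, probably because fixation obscures the sites.

This very antibody largely misses cytoplasmic METTL3 in immunofluorescence, so for imaging I'd use Proteintech 15073-1-AP, checked against fractions and tagged protein. But the suspected concealment needs a bound partner or an intact fold, and boiling in SDS removes both. On denaturing blots, ab195352 detects both pools.

I'll run the plan as written, comparing each fraction between treated and untreated cultures.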